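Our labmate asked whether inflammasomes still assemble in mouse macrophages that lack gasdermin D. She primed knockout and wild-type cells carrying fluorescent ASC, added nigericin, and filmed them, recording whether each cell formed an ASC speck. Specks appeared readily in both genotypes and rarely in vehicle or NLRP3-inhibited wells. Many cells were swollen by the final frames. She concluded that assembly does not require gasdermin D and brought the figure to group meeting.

The figure supports her conclusion. Swollen knockouts would deserve attention if she were using their outlines to distinguish apoptosis from lysis. Nigericin can inflate such cells even as apoptotic caspases act, most likely through osmotic imbalance. That question is better approached with 5 mM ATP and the interval between caspase reporter onset and membrane permeabilization. Experience varies among laboratories, so anyone pursuing it should first compare the triggers locally.

What she counted, however, was ASC specks. They form upstream of gasdermin D cleavage, and their presence is read directly from fluorescence. Later swelling cannot change whether a speck appeared. Because she followed living cells, she also captured specks in wild-type cells before those cells lysed. Her vehicle and inhibitor wells show that the response depends on stimulation and on NLRP3.

She should keep nigericin and report speck-forming cells as a percentage of the cells present at baseline. Applying one detection threshold to both genotypes and plotting each independent culture beside its controls will complete the figure.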